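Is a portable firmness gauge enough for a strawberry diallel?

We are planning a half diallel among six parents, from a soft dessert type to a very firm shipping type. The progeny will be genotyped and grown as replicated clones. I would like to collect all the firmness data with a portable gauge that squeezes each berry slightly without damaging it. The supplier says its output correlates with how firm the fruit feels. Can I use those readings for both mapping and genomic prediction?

The supplier's claim is about correlation with feel, and that does not tell you how much genetic signal the gauge captures. In June-bearing families spanning soft to very firm fruit, compression readings can correlate with trained assessors' scores and still miss the marker associations those scores reveal. Whether that holds for your gauge and crosses isn't established, so begin with hand scores as the main traits and test the gauge alongside them.

Before harvest, train everyone on common nine-point scales. Keep skin, rated fragile to strong, separate from flesh, rated soft to firm.

For sampling, five replicate plantings with three berries per plant, where available, is workable. Use ripe primary or secondary fruit on the day it is picked. Put each berry in the gauge before anyone handles it for scoring, then give that same berry its two scores. Write down who scored it and when. Expect some disagreement on skin however well you train.

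For the analysis, fit separate mixed models for skin, flesh and gauge reading. Use likelihood ratio tests for date, assessor and block, and carry forward adjusted genotype means weighted by replication.

Two comparisons then settle your question. One is broad-sense heritability, H² = Vg/(Vg + Ve/r), with Vg the genotypic variance, Ve the residual variance and r the replicate count. The other is predictive ability. Train a genomic model on a random 80% of the progeny, correlate its predictions with the means of the other 20%, and average over 100 splits.

Should everything come out weak, look at your replication and at how widely the progeny really vary in firmness. Short of that, promote the gauge only if it equals the scores on both comparisons. Until it does, map and predict from the two hand scores.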